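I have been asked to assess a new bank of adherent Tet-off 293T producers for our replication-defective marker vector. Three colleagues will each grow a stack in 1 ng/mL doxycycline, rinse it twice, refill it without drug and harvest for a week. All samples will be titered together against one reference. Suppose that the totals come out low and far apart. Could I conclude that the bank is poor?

Day-to-day assay variation is the usual suspect, but titering everything together removes it.

However, the plan stresses a weak attachment and then assumes that it held. Layers that stay together during preparation can part when handled, however good their ingredients. Separately cured silicone on a medicated patch can come away from the acrylic during peeling, probably because it never anchored well.

Our weak joint lies between cells and plastic, and three people will strain it differently. Washed stacks tend toward lower, less reproducible totals, probably because the layer loosens. That is exactly the result I would be blaming on the bank, so I could not condemn it.

I will ask for induction without any rinse, as refeeding clears enough drug from 1 ng/mL. Everyone should drain carefully, start a slow refill at once with 1,200 mL of warm drug-free medium, discard and replace it the next day, and harvest daily from 48 hours. We will count detached cells in each harvest, and I will question the bank if totals stay poor with the layers intact.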